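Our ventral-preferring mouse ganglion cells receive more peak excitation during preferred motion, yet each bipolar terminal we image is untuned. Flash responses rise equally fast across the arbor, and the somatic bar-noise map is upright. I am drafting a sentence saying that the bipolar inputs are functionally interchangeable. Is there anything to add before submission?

Hold that sentence until you have mapped individual terminals in space and time. Modeling suggests that differing field sizes, orientations or surrounds can create nearly as much selectivity as differing kinetics. Full-field flashes do not resolve these properties, and somatic maps pool them away.

Image single terminals under 20 µm bar noise at several orientations. Measure each one's time course, half-maximum width, long axis and flanks, and regress these against position along the preferred axis. Check that the summed fits predict held-out motion responses, then equalize each property separately to find which carries the tuning.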